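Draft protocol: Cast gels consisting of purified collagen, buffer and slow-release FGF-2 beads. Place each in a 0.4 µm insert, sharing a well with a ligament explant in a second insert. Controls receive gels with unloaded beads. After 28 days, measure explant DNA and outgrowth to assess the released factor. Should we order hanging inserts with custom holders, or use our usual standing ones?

Comments: Any effect of the bead material is covered by the unloaded controls. Weeks beside a collagen construct might also cast doubt on the origin of new cells, because immigrants can pass for outgrowth. Fibroblasts living in such gels can reach an adjacent standing insert by week three and blanket its contents with cells and matrix. The route is unexplained and results vary by lab, so check when using cell-seeded gels.

These gels contain no cells, however. The ligament is the only living tissue in the well, so any new cells are its own, and hanging inserts would gain you nothing.

1. Set the usual standing inserts side by side.
2. Feed both groups on the same schedule.
3. Measure on day 28, and attribute the difference to released FGF-2.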